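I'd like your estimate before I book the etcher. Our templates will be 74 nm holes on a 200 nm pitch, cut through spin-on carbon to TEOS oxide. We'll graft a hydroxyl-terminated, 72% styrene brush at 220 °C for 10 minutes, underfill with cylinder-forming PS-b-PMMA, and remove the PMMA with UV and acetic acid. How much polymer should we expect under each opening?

Your cavity has sides of one material and a base of another, and you are describing both by the composition of a single coating. Composition doesn't guarantee how a coated surface behaves. Where one surface still attracts the minority half of a two-part chain, that half spreads over it and drags its partner along, making an extra layer.

Here the base is the oxide, the minority half is PMMA and the partner is PS. The tempting answer, a few nanometers of brush, could be about ten times too low, and an etch timed for it would leave the contacts closed.

Expect a few tens of nanometers. This brush process makes carbon PS-wetting but leaves TEOS PMMA-wetting, perhaps because fewer chains attach to the oxide, though that is unmeasured. You might hope that such a floor would anchor the PMMA cylinder. Instead it draws down a separate PMMA layer, and the cylinder ends on the PS above that, which acetic acid can't dissolve.

Take 45 nm as a provisional figure, then measure your own by cross-sectional TEM after the acid. Divide that thickness by the in-hole rate of a directional oxygen plasma, add overetch, and check that enough mask will survive. Run that step before the fluorocarbon etch.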